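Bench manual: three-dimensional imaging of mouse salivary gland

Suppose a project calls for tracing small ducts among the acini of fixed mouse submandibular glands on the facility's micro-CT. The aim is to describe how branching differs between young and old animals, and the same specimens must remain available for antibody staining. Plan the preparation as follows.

1. Start with narrow paraffin cores, lengthy scans, drift correction and phase retrieval, because routine settings can hide fine structure.
2. Verify the ducts against histology, as laboratories' outcomes differ.
3. If contrast is poor, freeze-dry a fixed, unstained spare. Liver treated this way looks more detailed than in unoptimized wax scans and still immunostains, but glands and your antibodies need validation.
4. Track specimen size, because liver keeps roughly 30% of its volume, on very limited evidence.
5. Retain paraffin if it works. Otherwise, adopt drying if ducts become clearer with acceptable shrinkage and staining.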